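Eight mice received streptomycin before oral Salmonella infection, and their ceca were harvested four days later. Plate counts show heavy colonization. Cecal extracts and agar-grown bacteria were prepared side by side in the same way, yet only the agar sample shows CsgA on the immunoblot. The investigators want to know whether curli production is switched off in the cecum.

Concluding that production is off would confuse released CsgA with total CsgA. The right procedure follows from that distinction.

1. Curli resists boiling in SDS. Boiling powdered cecum in sample buffer, spinning and washing therefore leaves the fibers in the pellet.
2. Only dissociated material migrates. Thus, loaded CsgA equals CsgA in bands plus CsgA held in the well.
3. One formic acid exposure usually dissociates cultured curli, but with tissue the second term can remain nearly the whole sum. Hence the exposure must be repeated. Add 500 µL of 90% formic acid per 50 mg of starting tissue in a hood, freeze for 1 hour at −80°C, and lyophilize for 24 hours, three times in all.
4. Both terms must be visible. Transfer the wells with the gel, and inspect them along with the monomer (15–17 kDa) and dimer, using uninfected cecum to judge background.

Nothing here guarantees that three passes finish the job, and the evidence is slim. Verify the movement into bands with matched portions treated zero, one and three times, and keep treating material whose signal stays at the top.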